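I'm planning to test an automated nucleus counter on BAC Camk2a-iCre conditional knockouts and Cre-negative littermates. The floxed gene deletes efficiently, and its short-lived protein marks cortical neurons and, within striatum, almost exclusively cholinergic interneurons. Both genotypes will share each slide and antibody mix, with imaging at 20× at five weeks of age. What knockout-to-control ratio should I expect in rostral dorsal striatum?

Best answer: Staining batch is the usual worry, but shared slides and antibody take care of that.

Your expected value, though, depends on knowing whether a driver reaches an uncommon cell type. Such cells are easily overlooked when a line is characterized, and present-day marker staining is a poor guide, since a gene once excised stays excised.

If you took Camk2a to mean projection neurons only, you would predict a ratio near one. You might then reject a perfectly good counter for missing nuclei, or lower its threshold until it counted background.

Expect something nearer 0.1–0.2, because this BAC line recombines in roughly four fifths of striatal cholinergic interneurons. The estimate is 1 − f × r, where f is the fraction of protein-positive cells that are cholinergic, and r is the fraction of cholinergic cells that recombine. Get f by co-staining controls for choline acetyltransferase (ChAT), and r from a ChAT-stained reporter cross. The evidence is narrow and loci differ, so judge the software against hand counts. Count ChAT-positive cells too: their density should hold if the neurons have merely lost the protein.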